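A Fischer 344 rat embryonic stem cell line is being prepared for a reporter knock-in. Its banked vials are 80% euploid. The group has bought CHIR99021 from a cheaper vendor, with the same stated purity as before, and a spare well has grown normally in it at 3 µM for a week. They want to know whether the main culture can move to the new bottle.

Start with how an aneuploid cell arises. A division misallocates a chromosome, and the daughter may keep proliferating. Normal growth therefore cannot establish normal chromosomes. A purity figure cannot either, since it leaves the impurities unidentified. Changing CHIR99021 vendor can double aneuploidy or worse within about three passages, although the evidence is limited and the mechanism unproven.

It follows that chromosomes must be examined while the main culture stays in the old product. To isolate the vendor's effect, divide one karyotyped vial between otherwise identical media. To let errors accumulate, allow at least three passages of about 48 hours.

Each G-banded metaphase, scored blind, is either euploid or not, so a euploid fraction p from n metaphases has variance p(1 − p)/n. Independent variances add, giving the approximate 95% interval:

(p_old − p_new) ± 1.96 × √[p_old(1 − p_old)/n_old + p_new(1 − p_new)/n_new].

About 55 metaphases per culture give 80% power for a 25-point drop. Switch only if the new culture meets your injection threshold and the interval excludes an unacceptable loss.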